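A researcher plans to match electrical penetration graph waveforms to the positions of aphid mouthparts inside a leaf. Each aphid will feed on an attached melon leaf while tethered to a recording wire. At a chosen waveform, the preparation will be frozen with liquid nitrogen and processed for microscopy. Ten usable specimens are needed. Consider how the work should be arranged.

**Why not aim the nitrogen at the aphid?**
Doing so risks losing the stylets, which mark where it was feeding.

**Where should the nitrogen go?**
Turn the leaf until the aphid hangs beneath it, and pour on the top. In this system, stylets are reported to remain in place more often that way.

**How many freezes should be planned?**
Success is still put at roughly one try in two or three. The researcher should arrange no fewer than 20 to 30, with additional ones to replace specimens spoiled during dissection.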